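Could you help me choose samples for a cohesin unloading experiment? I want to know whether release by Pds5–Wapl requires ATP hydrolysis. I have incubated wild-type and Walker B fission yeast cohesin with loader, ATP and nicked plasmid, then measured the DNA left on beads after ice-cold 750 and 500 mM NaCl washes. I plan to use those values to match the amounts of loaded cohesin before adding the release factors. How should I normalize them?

First establish that the mutant has loaded anything to unload. With hydrolysis blocked, DNA can sit enclosed between the loader and Smc3 without entering the main ring. This intermediate survives cold salt and releases linearized DNA, so it could account for your entire mutant signal.

Prepare fresh reactions, including no-nucleotide controls. Stop in cold 750 mM NaCl, capture at 4°C, and wash once at 750 mM and three times at 500 mM, all without nucleotide. Then comes the essential step: hold half the beads in 500 mM NaCl at 32°C for a full hour, with the remainder on ice. Keep the supernatants, wash in cold high salt, rinse in 100 mM NaCl and elute.

Normalize using twice the warm-retained DNA divided by input. Verify that cohesin stays bound, freed DNA is intact, and cutting releases the surviving plasmid. Check the duration with a time course, because mutants may differ.

Start unloading assays only from warmed beads. If the mutant drops to background, it offers no loaded substrate, and this comparison cannot answer your question.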